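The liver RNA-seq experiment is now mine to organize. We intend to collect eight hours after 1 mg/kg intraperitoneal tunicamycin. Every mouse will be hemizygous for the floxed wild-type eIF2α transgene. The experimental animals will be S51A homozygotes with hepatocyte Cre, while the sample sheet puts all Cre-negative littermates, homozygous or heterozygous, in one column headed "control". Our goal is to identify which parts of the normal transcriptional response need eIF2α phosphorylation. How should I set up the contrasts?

That control column contains two different kinds of mouse, and I need to split it. The heterozygotes have an endogenous wild-type allele. The homozygotes depend on a transgene that raises liver eIF2α mRNA many times over but protein by less than half, so high read counts won't reassure me.

At this dose, rescued homozygotes suffer extensive hepatocyte death and die within three days, while most heterozygous carriers survive. A shortage of wild-type protein is the likely cause, although uneven expression could also explain it. Collecting at eight hours may get me tissue before they deteriorate, but it doesn't show that their response is normal. Pooling could shrink the very differences I want to find.

I'll genotype the endogenous locus and make sure each group has enough replicates. Cre-negative homozygotes will be analyzed as possible partial loss-of-function mutants, and I'll use them as the comparator when asking only what hepatocyte deletion changes. For departures from the normal response, I will contrast each homozygous group with the Cre-negative heterozygous carriers.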